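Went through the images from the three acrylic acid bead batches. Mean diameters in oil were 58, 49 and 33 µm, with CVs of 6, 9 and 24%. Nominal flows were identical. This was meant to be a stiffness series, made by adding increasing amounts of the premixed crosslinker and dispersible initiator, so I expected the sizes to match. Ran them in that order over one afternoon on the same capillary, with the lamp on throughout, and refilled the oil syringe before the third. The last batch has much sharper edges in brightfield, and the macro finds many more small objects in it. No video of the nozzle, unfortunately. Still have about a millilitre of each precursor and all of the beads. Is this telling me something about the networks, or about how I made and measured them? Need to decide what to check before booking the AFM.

This most likely reflects how I made and measured them. Diameter in oil is set mainly at the nozzle, and crosslinking can't explain a fivefold drop in volume. Composition is also confounded with run order, so I'll check these first:

1. Does the premix change breakup? This is my best bet. Dispersible TPO can be 95% surfactant, which lowers interfacial tension and pushes dripping toward jetting, so even 0.1 wt% powder can give small, uneven drops. I'll check what mine contains, then film short runs on a clean tip with the lamp off in the order 3, 1, 2, using 200 µL each. If precursor 3 still runs small, I'll remake the series varying only crosslinker, with initiator fixed at the lowest loading that gels reliably. I'll secure the cure with concentrated monomer and longer exposure, and slow the oil if it still jets.
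2. Did the nozzle conditions drift? If the reruns match, I'll suspect stray light curing gel on the tip, or air introduced at the refill. I'll inspect the tip before cleaning it, shield it and purge the lines.
3. Is the macro counting differently? Sharper edges could mean higher polymer content, but also make small objects easier to detect. I'll hand-measure 100 beads per batch at matched focus and lighting. A main peak near 50 µm plus fines would mean satellites or debris are lowering the mean.

For the networks, I'll compare each batch's swelling from oil into the same buffer, using the main peak. The AFM can wait until sizes are reproducible and swelling falls with increasing crosslinker.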